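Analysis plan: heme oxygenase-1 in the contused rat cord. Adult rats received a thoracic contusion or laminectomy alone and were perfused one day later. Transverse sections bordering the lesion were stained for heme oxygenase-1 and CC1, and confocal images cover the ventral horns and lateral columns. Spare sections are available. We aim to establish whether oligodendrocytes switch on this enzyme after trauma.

Ventral horn cells will count as oligodendrocytes only if they have nuclear SOX10 as well as CC1. Within a day of mouse contusion, nearby grey matter neurons can become CC1-positive, although the marker still works in shams and injured white matter. Induced enzyme could therefore be neuronal. Evidence is thin and does not cover rats, so we will restain spare sections with SOX10 and NeuN added and compare CC1/NeuN overlap between groups. Lateral columns will be scored separately. Unconfirmed ventral horn cells will be reported as unidentified and possibly neurons.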